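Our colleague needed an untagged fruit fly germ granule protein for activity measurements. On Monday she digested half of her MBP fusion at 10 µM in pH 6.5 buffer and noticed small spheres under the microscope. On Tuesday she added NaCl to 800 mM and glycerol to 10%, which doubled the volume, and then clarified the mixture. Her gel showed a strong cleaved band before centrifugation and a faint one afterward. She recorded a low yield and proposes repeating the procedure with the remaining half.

A repeat would probably send the rest into the pellet too. Salt and glycerol do not dissolve every condensate. Those of yeast Edc3 and Pat1 resist both and form below 1 µM, so halving a 10 µM sample offers little hope. They do dissolve in arginine, and they take less at one hour than at one day. The most valuable changes are therefore to screen arginine and to add it early.

1. Leave most of the fusion intact. Move a test portion into 25 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP, since mildly acidic buffer can favor condensation.
2. Cleave at the intended working concentration. Within an hour of spheres appearing, add pH-adjusted arginine to 0, 50, 100, 250, 500 and 750 mM in separate tubes. Run high salt and glycerol alongside, with equal protein concentration throughout.
3. Examine each tube by microscopy, save an unspun sample, and centrifuge. On a gel, calculate soluble fraction = cleaved band in supernatant / cleaved band in an equal unspun volume. Take the lowest additive concentration giving nearly full recovery.
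4. Confirm that the protease works in that additive, then cleave the main batch in it. Keep it present during chromatography and clarification, or condensation may restart.
5. If she prefers to purify by pelleting, she must first show that a trial pellet redissolves. She can then cleave without additive, pellet promptly, rinse briefly, resuspend immediately in additive and clarify. A concentrated stock may need more arginine. Every fraction should be kept until the protein is located.
6. Measure that day. Compare oligomer mass, aggregates and activity with protein that never condensed, since clearing does not prove native folding. Use two residual arginine concentrations, because arginine can weaken native oligomers.

These amounts are starting points. The evidence comes from imaging a few yeast proteins, so her gel must establish the yield. Monday's material may be beyond rescue.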